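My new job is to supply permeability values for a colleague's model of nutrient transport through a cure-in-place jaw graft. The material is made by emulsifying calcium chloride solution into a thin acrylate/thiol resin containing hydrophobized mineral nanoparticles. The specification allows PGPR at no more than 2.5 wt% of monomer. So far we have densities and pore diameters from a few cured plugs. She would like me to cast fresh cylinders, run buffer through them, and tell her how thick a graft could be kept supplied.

The usual approach would be to put both stabilizers in the resin and spin in the water, but surfactant that meets the particles first can stop a stable emulsion from forming. Saving it until all the water is in protects stability, yet at our dose it can leave the voids sealed. Density would not reveal that, and my flow readings might reflect only cracks or edge leaks.

Her model therefore depends on my order of addition. I will use the centrifugal mixer just to disperse particles and initiator, since it may fail at emulsification. Meanwhile, I will thin the PGPR with its own weight of thiol taken from the recipe. Two of three water portions go in first, each shaken in 25-second bursts. The thinned PGPR follows, and then I shake in the third portion and cure. That last water probably gives the surfactant fresh surface to occupy once the particles have settled into place.

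Support for this timing is qualitative, and other groups report mixed outcomes. I will also cast surfactant-first and surfactant-last controls at the same dose, and inspect all three by electron microscopy for pore windows before sending her any permeability.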